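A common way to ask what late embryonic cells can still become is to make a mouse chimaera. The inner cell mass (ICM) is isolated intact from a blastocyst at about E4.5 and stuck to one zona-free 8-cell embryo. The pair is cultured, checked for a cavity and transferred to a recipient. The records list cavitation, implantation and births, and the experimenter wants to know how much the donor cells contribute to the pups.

A late ICM has two faces, epiblast and polarised primitive endoderm, and cannot make trophectoderm. The host must therefore enclose it. Endoderm touching the blastomeres gets enclosed, whereas endoderm pointing outward stays where trophectoderm belongs, probably because one polarised epithelium cannot spread over another, although this is unproven. Random pairing thus yields many blastocysts that implant but never reach term. It follows that you must choose the contact. Locate the endoderm with a live reporter such as Pdgfra-H2B-GFP, turn it against the blastomeres with the epiblast facing away, and nudge the pair until it adheres.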